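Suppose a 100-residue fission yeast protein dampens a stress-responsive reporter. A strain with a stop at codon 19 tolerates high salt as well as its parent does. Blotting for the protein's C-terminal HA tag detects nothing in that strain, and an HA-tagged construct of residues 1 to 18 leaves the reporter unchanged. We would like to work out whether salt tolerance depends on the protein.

Most people would first combine the two negative results and call the allele null. Consider how each arises. Translation ends before HA, so the blot is blank whatever the peptide does. The fusion is half again as long as the peptide, so its inactivity could come from either truncation or tagging. A dead peptide and an active, tag-sensitive peptide thus predict identical data, even with another tag. The second case is thinly documented but possible.

Their predictions diverge when the untagged allele is compared with one making nothing. List all products, including downstream in-frame ones, and eliminate them with minimal transcript changes. Measure normalized signals together for this null (N), the untagged mutant (M), wild type (W) and an empty control.

The whole protein lowers the signal by N − W, and the mutant lowers it by N − M. Retained activity is therefore (N − M)/(N − W). Near zero supports loss, and near or above one indicates retention.

It follows that salt tolerance must be tested in the null. Normal tolerance means dispensability under those conditions, while a defect confined to the null calls for rescue with the untagged fragment.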